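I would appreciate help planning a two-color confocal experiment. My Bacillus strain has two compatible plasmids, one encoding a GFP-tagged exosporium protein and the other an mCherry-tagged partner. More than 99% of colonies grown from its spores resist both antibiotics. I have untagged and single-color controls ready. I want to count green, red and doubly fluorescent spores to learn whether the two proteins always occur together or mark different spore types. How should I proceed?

The usual approach treats double resistance as proof that both labels are present, but plasmid fusions can leave many spores dark despite retention above 99%. Two plasmids yield double, single and unlabeled spores that could masquerade as natural types.

Integrate both fusions in tandem at one neutral chromosomal locus, with native promoters and ribosome binding sites and a terminator between them. Single copies are dimmer but generally label over 90% of spores. That evidence covers only one species, so select a few hundred spores by transmitted light and score both channels against your controls in independent preparations.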